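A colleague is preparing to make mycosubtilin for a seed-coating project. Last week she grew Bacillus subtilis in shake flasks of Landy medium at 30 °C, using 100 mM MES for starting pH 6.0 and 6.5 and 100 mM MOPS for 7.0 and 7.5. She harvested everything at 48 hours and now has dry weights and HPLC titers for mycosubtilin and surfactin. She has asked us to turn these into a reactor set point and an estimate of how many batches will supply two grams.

Most people would take the pH with the highest titer and divide two grams by the expected yield per batch. Here both answers could be wrong, because the buffer changed along with the pH. At 100 mM, MES can cut mycosubtilin to roughly a sixth of what MOPS allows at the same starting pH. Her acidic flasks may therefore understate what a reactor could deliver. She should repeat the screen before scheduling batches.

1. Prepare every buffered condition with 100 mM MOPS alone, or 20.9 g/L of the free acid, accepting slightly more drift. Adjust the complete medium at 30 °C and filter-sterilize it. Keep pH 6.5 and add an unbuffered control.

2. Estimate buffer capacity as 2.303 × C × f × (1 − f), where C is concentration, f = 1/(1 + 10^(pKa − pH)) and the pKa is 7.2. Capacity at 6.0 is about a quarter of that at 7.0, so holding 6.0 calls for a controlled reactor.

3. Record pH, dry biomass and both products about every 12 hours for at least 72 hours, continuing while titers rise. Mycosubtilin can peak and fall, while surfactin may accumulate mostly after her original harvest.

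4. Select pH and harvest time together from titer, product per gram of dry biomass per hour, and product ratio. Consult the measured pH curves, since a starting value is not a set point. Normal growth with less product than the unbuffered control casts suspicion on the buffer.

5. Before reusing the MES data, compare both buffers at one starting pH. If titers differ, run pH-controlled cultures with and without MES. Evidence for suppression is narrow, and her strain may respond differently.

She can then confirm her choice under automatic titration, which needs neither buffer, and divide two grams by the mass actually recovered per batch.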